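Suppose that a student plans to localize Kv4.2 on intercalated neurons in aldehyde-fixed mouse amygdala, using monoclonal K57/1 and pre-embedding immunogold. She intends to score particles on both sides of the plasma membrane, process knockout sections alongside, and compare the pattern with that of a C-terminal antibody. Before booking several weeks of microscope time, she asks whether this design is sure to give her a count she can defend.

The design is sound, and in this tissue she can predict the outcome. K57/1 labels the cytoplasmic side of the membrane, even though its immunogen comes from the predicted extracellular S1–S2 loop. Silver-enhanced gold lines the inner edge of extrasynaptic membrane on somata, dendrites and spines. A count restricted to the outer edge would therefore miss the signal.

No design guarantees that a particular lot or batch of sections will stain well, so she should begin with a small pilot on freeze-thawed sections, using K57/1 at 2.5 μg/ml and the C-terminal antibody at 1.6 μg/ml. Inner and outer particles go into separate tallies. Two conditions then establish specificity: the inner labeling disappears in the knockout, and its distribution agrees with the C-terminal labeling.

These controls support a count of Kv4.2 labeling. They do not identify the bound epitope, so they cannot support a revised model of the channel's topology. Once the pilot meets both conditions, she should write the inner side into her counting rules and book the microscope.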